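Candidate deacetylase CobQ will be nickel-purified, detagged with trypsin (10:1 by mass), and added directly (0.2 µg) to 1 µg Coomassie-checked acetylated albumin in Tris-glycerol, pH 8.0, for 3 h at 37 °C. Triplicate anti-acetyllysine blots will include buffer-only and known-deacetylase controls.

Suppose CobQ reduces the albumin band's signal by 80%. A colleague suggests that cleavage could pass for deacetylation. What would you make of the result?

The colleague's concern is well founded, because nothing in the protocol removes or inhibits the trypsin. At ten parts CobQ to one part trypsin, each reaction receives roughly 20 ng of protease per microgram of albumin. That 1:50 ratio, at pH 8.0 and 37 °C, is a standard digestion condition. Acetylation blocks cleavage at modified lysines, but albumin's two dozen or so arginines remain potential sites, and a single cut can move protein out of the band with its acetyl groups still attached.

Neither control receives trypsin, the Coomassie check appears to cover only the starting material, and triplicates would simply reproduce the artefact.

Remove or inhibit the trypsin, and include a mock detagging mixture without CobQ. Then stain the blot for total protein and normalise the acetyllysine signal to the remaining intact albumin. Mass spectrometry showing a 42 Da loss per site would confirm the chemistry.

As it stands, the 80% drop does not establish deacetylase activity, since carried-over trypsin could account for all of it.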